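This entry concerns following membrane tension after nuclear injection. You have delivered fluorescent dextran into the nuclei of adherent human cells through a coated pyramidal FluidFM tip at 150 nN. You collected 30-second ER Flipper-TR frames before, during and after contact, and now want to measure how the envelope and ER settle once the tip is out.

Before fitting a decay, calculate the first post-retraction lifetime minus the last in-contact lifetime for each region. Expect a positive value even with antifouling coating, as extracting a pyramid probably strains the cell again. Sluggish recovery alone cannot raise lifetime. Confirm that the increase exceeds both drift in unprobed cells and creep during an equally long hold.

To study settling, switch to a sharpened cylinder. It concentrates the load, avoids this increase and can uncover cytoskeletal drug effects that pyramids hide. Try a few cells first, since evidence across cell types is lacking.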